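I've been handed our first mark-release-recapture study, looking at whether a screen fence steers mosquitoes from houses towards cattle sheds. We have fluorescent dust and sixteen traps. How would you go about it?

I'd run repeated releases with the fence up and down at the same site, and ask whether it changes the proportion of released mosquitoes caught at houses and at sheds. Make the screen removable, since without that comparison you can't separate steering from a natural preference for cattle.

Put eight traps in houses, beside occupied bed nets, and eight in sheds. Keep positions, sleepers and cattle numbers constant. Release at dusk for night biters, about 30 to 50 m away on the breeding-site side, so that mosquitoes meet the fence on their way to the houses. Record wind and rain.

Use unfed local females, three to five days old and reared from larvae or eggs. Dust them lightly a few hours beforehand, and subtract any that fail to fly. Hold back about 50 dusted and 50 undusted to check survival. You'll need ethics approval and household consent, as you're releasing biting insects near homes.

Start with a pilot of 300 to 500, because recapture is often only a few percent. Use that to size the study, but budget for about six pairs of releases, randomising fence up or down within each pair. Collect each morning for three nights with the fence unchanged, leave about a week between releases, and rotate colours so stragglers are recognisable.

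Treat each release as the replicate, and report house and shed recaptures separately as fractions of the number released. Fewer at houses and more at sheds supports diversion, whereas fewer at houses alone suggests blocking. The shed share rises in both cases, so don't rely on it. Count unmarked mosquitoes too, as they give you a free second test.

If pilot recaptures are too sparse, release more or closer, or move to a large screened enclosure. If the fence is permanent, use matched unfenced compounds. Whichever you do, check catches under UV away from the dusting area and clean forceps between specimens, since stray dust creates false recaptures.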